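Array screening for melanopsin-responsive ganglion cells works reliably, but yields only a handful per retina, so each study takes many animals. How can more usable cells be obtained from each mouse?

The biggest gain usually comes from sampling more of each retina, since a standard 60-electrode array covers only a small fraction of it. I would cut both retinas into three or four pieces each and record them in turn, holding the spares in darkness in carbogenated Ames' medium at room temperature.

To get more from each piece:

- Remove the vitreous thoroughly, using brief collagenase and hyaluronidase treatment if needed, and hold the tissue down with a dialysis membrane, because poor contact loses many units.
- Dark-adapt overnight, dissect under infrared, and screen before other bright stimuli.
- Under synaptic blockade at 32 to 34 °C, give 30 to 60 s steps of 480 nm light at about 14 log photons/cm²/s, five minutes apart. Average repeats to reveal weak, slow responders.
- Add a test before the drugs, since blockade can miss cells with little melanopsin. Interleave 10 s melanopsin-high and melanopsin-low steps, matched for cones and both saturating rods. Look for extra late firing to the high step without a matching onset difference, and accept cells passing either test as candidates. The gain is not dependable, so check it against false positives in a melanopsin knockout.
- Check the sorting, since spikes shrink during strong responses and one cell can be split or discarded.

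If you can borrow a high-density array, do so, as it can yield tens of cells or more per retina. Calcium imaging in Opn4-Cre mice with a GCaMP reporter is better for counts and maps, while targeted patching of labeled cells suits particular subtypes. Neonatal retinas give high yields, but only suit developmental questions.

Cells from one mouse are not independent replicates, so keep several animals per group.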